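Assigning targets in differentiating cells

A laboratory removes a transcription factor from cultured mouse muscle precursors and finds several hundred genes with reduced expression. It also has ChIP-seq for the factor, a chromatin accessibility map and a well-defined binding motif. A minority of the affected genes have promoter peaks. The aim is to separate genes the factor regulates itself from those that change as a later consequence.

Intersecting the lists can undercount direct targets, because occupied sites do not always yield peaks. For one yeast factor, about a third go undetected, often near transcription starts. For some mammalian factors, misses lie mainly in closed chromatin, and their function is largely untested. Evidence covers few factors, so check recovery of independently mapped sites, comparing accessibility and start-site distance between those detected and those missed.

Begin by consulting other high-quality ChIP datasets. These may recover many sites, although a second negative does not establish absence. Then search every promoter for the motif, extending just downstream of the start, and disregard diffuse gene-body peaks.

A responsive gene with a promoter peak over a motif is likely direct, and one with neither is likely indirect. **A motif without a peak makes it a candidate direct target.** Prioritize proximal motifs and known pathways, and report binding as unconfirmed, because short motifs occur by chance.

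Resolve candidates by mutating the motif or, if it contains adjacent pyrimidines, by UV footprinting, which needs neither crosslinking nor antibodies:

1. Map pyrimidine dimers by deep, replicated CPD-seq of irradiated cells and irradiated naked DNA. Use targeted capture for a genome this large.
2. Normalize each library by total dipyrimidine reads.
3. For each position around each motif, on both strands, calculate cell − naked and log2[max(cell, 10)/max(naked, 10)].
4. Use known sites as positives and several thousand motifs at least 100 bp inside coding regions as negatives, including both in the capture design.
5. Select positions by information gain, retaining both enhanced and suppressed damage.
6. Train a classifier and score all motifs. A random forest suits a few dozen positives, while a neural network may help with a handful. Assess cross-validation by misses and false positives, which ROC area can conceal.
7. Confirm that footprints disappear in knockout cells withheld from training.
8. Compare factor dependence among footprint-only, ChIP-only and shared targets.

Weak footprints can escape detection, and even a clear one demonstrates occupancy rather than regulation.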